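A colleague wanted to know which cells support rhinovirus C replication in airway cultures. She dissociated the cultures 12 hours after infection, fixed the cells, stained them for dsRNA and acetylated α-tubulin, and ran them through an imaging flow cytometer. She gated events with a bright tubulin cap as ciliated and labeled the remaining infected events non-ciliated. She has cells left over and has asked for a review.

Gating on a tubulin cap is customary, but infection can disperse that cap by 12 hours, pushing ciliated cells into the non-ciliated gate. Their nuclear FOXJ1 usually remains. She should stain the leftover cells for FOXJ1, set its gate on donor-matched mocks, and count positive cells as ciliated with or without a cap. Tubulin pattern belongs in a separate column, as an effect of infection. Because findings vary between labs, she should verify that capless FOXJ1-positive cells are enriched among infected events compared with uninfected events and mocks.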